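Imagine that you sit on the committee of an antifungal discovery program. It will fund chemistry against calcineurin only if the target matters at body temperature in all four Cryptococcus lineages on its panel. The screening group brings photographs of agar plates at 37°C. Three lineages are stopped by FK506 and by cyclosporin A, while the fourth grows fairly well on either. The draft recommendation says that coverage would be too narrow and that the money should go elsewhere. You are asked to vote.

Your vote turns on what happens when the fourth lineage actually loses calcineurin activity, and these photographs may not show that. One drug needs FKBP12, the other needs cyclophilin A, and both need to build up inside the cell. They can fall short together at doses that stop close relatives. You could be discarding a good target because of two imperfect compounds.

So ask for genetics, expecting deletion to do more harm. You want two independent deletion mutants per lineage, preferably complemented at the native locus, because insertion elsewhere may give partial rescue. Have mutants and parents spotted in fivefold series on vehicle, FK506 at 1 µg/mL, and cyclosporin A at 100 µg/mL, then held at 24°C and 37°C for 48 hours.

Now make three comparisons. First, untreated mutant against untreated parent gives dependence, roughly 5^n-fold for n spots lost, once you discount any defect at 24°C. Second, an untreated mutant growing worse than its treated parent points to incomplete inhibition. Watch also for drugs that impair the mutant, particularly FK506, because drug effects cease to be a lower bound when off-target toxicity dominates. Third, mutant against mutant reveals real differences among lineages. Then give the warm plates 48 hours at 24°C to separate arrest from death.

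Suppose the fourth lineage's mutant still grows a little. Do you cancel now? You do not, because that edge may disappear in liquid. Require triplicate shaken growth curves at both temperatures, running for up to 96 hours.

If deletion severely impairs all four there, the target remains a candidate, and achieving inhibition becomes the chemists' problem. If the fourth mutant thrives in both formats, the coverage concern is real. Direct evidence for this pattern is limited and supplies no conversion factor, so vote to fund these tests first.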